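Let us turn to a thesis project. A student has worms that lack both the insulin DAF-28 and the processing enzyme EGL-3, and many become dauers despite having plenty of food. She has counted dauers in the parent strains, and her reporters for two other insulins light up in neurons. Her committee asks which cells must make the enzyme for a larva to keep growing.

Most of us would put the enzyme back into neurons, see fewer dauers and stop. Yet the intestine might have done just as well. A transgenic convertase can sometimes rescue from a tissue with no detectable substrate, perhaps because the enzyme is secreted.

So she should express it in three places: neurons, which make the insulins; intestine, which also makes the enzyme; and muscle, which normally lacks it. Siblings without the transgene are her negative controls. For each line, she divides the drop in dauer frequency by the gap between the double mutant and daf-28 alone, and she compares expression levels before ranking the lines.

Now, the committee asked which cells must make it. To answer that, she has to remove the native enzyme from one tissue at a time in the daf-28 background, supported by single-copy rescue.

Remember that the evidence for distant rescue is slim and differs between laboratories. Other phenotypes are rescued from particular neurons but not elsewhere, and nobody knows why. Test your own.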